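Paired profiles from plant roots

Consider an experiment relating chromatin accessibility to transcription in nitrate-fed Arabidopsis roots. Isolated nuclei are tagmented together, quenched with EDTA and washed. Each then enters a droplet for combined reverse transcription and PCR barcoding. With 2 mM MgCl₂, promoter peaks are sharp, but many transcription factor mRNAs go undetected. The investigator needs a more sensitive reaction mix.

Raise MgCl₂ to 4 mM, and include 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter. Add these before encapsulation; all concentrations are final. Extra magnesium alone improves RNA recovery but reduces the fraction of ATAC reads in peaks, apparently because transposase and adapters persist through washing. The decoy is meant to divert the enzyme from released DNA, and the blocker to prevent stray priming. For roots, verify at equal sequencing depth that this fraction approaches its 2 mM value while the RNA gain remains.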